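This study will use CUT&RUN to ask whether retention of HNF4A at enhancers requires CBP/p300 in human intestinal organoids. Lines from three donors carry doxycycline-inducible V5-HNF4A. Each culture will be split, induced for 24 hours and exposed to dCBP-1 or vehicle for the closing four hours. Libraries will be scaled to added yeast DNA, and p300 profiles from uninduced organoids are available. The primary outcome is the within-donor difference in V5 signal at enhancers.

Set the doxycycline dose for each arm of each line so that nuclear V5-HNF4A is equal at harvest. Short CBP/p300 degradation can increase expression from an inducible construct, and CUT&RUN, like ChIP, responds to both the amount of protein and how well it binds. Below saturation, twice the protein binding half as well could look like no effect. Yeast DNA corrects for recovery and sequencing depth, leaving this ambiguity intact. Agreement among donors does not resolve it either.

Calibration comes first. Quantify nuclear V5 by immunoblot after the exact induction and drug schedule. Support for a drug-induced increase is limited to one cell line, and masking has not been shown directly, so assume neither the direction nor the size of any change. Where arms differ, run a doxycycline dilution series with degrader and select the dose matching that donor's vehicle culture, preferably near endogenous HNF4A levels. Where they agree, retain the common dose.

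Collect CUT&RUN samples at these doses. Reserve part of every harvest to verify matched V5 and depleted CBP/p300. Repeat mismatched pairs. Do not rescale them by protein level, because saturation or cooperativity makes that correction unreliable.

Define p300-rich and p300-poor regions from the uninduced profiles, and estimate the paired change in signal separately for each class. Peak number will not be an endpoint, because a displaced factor may spread over many weak sites.

Test the finding independently with the catalytic inhibitor A-485, giving that arm its own abundance check and, if needed, its own titration.

A fall at p300-rich regions under matched conditions will support dependence. Preserved signal, with matching and depletion both verified, will indicate that CBP/p300 is largely unnecessary for retention over four hours. Preserved signal with elevated protein remains compatible with dependence. Pairs lacking protein measurements will be described only in terms of signal at the stated doses.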